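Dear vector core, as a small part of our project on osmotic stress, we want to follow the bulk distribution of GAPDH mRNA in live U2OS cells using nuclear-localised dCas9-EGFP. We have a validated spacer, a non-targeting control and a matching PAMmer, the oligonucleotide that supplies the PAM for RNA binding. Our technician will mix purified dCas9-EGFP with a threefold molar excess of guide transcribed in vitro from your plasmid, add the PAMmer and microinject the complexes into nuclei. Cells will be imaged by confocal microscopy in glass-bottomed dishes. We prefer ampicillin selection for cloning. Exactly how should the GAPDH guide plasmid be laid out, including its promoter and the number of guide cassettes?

The layout depends on where the guide is made. A plasmid intended for transfection would ordinarily use U6, and guide supply inside the cell might then justify extra cassettes. Yours serves only as a template in a tube, and the ratio of guide to protein is set by pipetting. U6 would be useless to a phage polymerase, and repeated cassettes would add recombination and unwanted transcripts without improving loading.

The ends of the RNA deserve more attention. T7 polymerase initiates best on guanines, so a spacer lacking them needs a short addition, which is generally tolerated and preferable to altering validated bases. At the other end, a run of thymines will not reliably stop T7 as it does polymerase III. The transcript should therefore end by run-off from a cut template, avoiding a 3′ overhang that could encourage spurious products.

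The targeting and control guides will share their backbone, scaffold, transcription and injection, leaving the spacer as the only material difference. Could they share a misleading fault? Nuclear-localised protein left without guide could accumulate in the nucleus or nucleoli, but preassembly with threefold excess guide addresses loading, and the non-targeting complex reports the remaining background. Binding to the GAPDH gene would contribute at most a few sites, negligible against an abundant transcript. One fluorophore per message would be inadequate for tracking single molecules, but you want bulk distribution. None of this warrants a more elaborate construct.

Use one cassette in a high-copy, ampicillin-resistant pUC backbone: T7 promoter (TAATACGACTCACTATA), GG, your validated spacer, the sgRNA scaffold matching your dCas9, then a unique, inward-facing BsaI site positioned to cut the template at the scaffold's end. Count any existing 5′ guanines towards the GG. Linearise with BsaI for run-off transcription, and build the non-targeting plasmid identically. I am confident this standard layout is sufficient.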